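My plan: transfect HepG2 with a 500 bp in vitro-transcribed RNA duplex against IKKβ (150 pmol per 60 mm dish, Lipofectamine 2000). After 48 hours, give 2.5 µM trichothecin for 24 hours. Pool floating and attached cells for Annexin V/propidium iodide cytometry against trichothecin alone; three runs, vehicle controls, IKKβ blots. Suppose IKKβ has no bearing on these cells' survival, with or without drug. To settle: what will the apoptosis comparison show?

The duplex's length matters most here. A 21-nucleotide siRNA largely escapes antiviral sensing, but 500 bp of double-stranded RNA activates PKR and OAS/RNase L, and is recognised by RIG-I and MDA5, especially if it retains its 5′ triphosphates. In HepG2, lipid delivery puts it within reach of these cytoplasmic sensors, causing translational arrest, RNA degradation and apoptosis regardless of sequence.

Could that stress be too small to matter? Lipofectamine alone usually causes modest toxicity, but 150 pmol of this duplex is roughly 50 µg, far more than is needed to trigger the response, even with inefficient delivery. Trichothecin then adds another block on translation. Your vehicle controls may reveal the toxicity without identifying its cause, and IKKβ could fall on the blot through general shutdown, resembling specific knockdown.

Expect clearly more Annexin V-positive cells, many also propidium iodide-positive, with duplex plus trichothecin than with trichothecin alone, even though IKKβ is irrelevant. Duplex plus vehicle should also show substantial death. Switch to two independent siRNAs at roughly 10 to 30 nM and compare with a non-targeting siRNA, where your assumption predicts no difference. An unrelated 500 bp duplex should reproduce the artefact.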